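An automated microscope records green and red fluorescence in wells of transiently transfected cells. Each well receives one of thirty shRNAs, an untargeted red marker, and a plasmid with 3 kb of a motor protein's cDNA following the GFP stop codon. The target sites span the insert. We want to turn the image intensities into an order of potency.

Green intensity reports GFP made, which depends on both the hairpin and its site's surroundings. Long inserts can leave extra signal, especially with remote sites, possibly through folding or continued translation after cleavage. A camera inherits this bias just as a cytometer does, and dividing by red cannot cancel it. Therefore, shorten the surroundings: put separate 400–650 bp pieces directly behind GFP's stop codon and image each hairpin with its own piece. Fractional knockdown is one minus the green/red ratio relative to that piece's empty-vector wells. The evidence is narrow, so check leading candidates against native RNA.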